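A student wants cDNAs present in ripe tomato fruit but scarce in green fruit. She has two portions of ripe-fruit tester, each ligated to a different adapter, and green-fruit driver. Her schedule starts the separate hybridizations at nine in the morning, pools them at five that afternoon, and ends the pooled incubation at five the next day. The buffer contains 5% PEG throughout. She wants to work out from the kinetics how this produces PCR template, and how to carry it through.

Begin with the pairing of complementary strands. Their single-stranded concentration C obeys dC/dt = −kC², where k is the reassociation rate constant. Integrating from a starting concentration C₀ gives C = C₀/(1 + kC₀t).

After a first incubation of length t₁, abundant fragments therefore approach a common level, 1/(kt₁). This evens out abundances, while excess driver captures sequences shared by both fruits.

Pooling then lets surviving strands form hybrids with both adapters, the only ones that amplify exponentially. In unchanged buffer, the fraction of survivors that pair during a second incubation t₂ is kCt₂/(1 + kCt₂). Substituting C ≈ 1/(kt₁) gives t₂/(t₁ + t₂) for abundant fragments.

A large t₁ thus leaves fewer strands and pairs a smaller share of them. The equations predict a gradual decline, but PCR has a detection limit, so first steps beyond roughly 18 hours can yield no library. Such schedules need PEG raised to about 15% at pooling.

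Here, nine to five is 8 hours. With t₂ at 24 hours, the ideal fraction is 24/32, or three quarters. Annealing is still proceeding usefully when the tubes are combined, so she can keep 5% PEG and follow her schedule.

1. Combine about 10 ng of each tester with a 60-fold excess of driver, in its own 5 µl of buffer.
2. Denature beneath oil and incubate for 8 hours at 68 °C.
3. Pool the tubes without remelting, which would undo the first step, and incubate for 24 hours.
4. Dilute, fill in the ends to create primer sites, and amplify by nested suppression PCR.
5. Look for product on a gel, then compare it with the starting cDNA by qPCR. A known ripening transcript should increase, and abundant and rare shared transcripts should approach similar low levels without disappearing.

The calculation is idealized, so that last check matters. She should expect a usable library, with the moderate enrichment normal for a short first incubation.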